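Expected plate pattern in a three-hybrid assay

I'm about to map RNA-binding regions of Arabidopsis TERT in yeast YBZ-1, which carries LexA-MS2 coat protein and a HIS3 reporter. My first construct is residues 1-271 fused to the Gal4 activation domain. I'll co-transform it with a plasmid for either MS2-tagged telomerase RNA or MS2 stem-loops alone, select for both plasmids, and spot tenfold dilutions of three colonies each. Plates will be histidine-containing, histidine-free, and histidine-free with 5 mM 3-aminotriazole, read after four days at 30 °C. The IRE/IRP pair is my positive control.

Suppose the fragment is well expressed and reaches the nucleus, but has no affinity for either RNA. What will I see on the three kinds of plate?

Growth without histidine depends on bringing the activation domain to the LexA operators upstream of HIS3, so the question is whether anything could do that without RNA binding. One possibility is that your fusion activates the reporter alone. However, it has no LexA DNA-binding domain, and any activating character in the TERT fragment adds little unless it is recruited. It would have to bind the promoter or LexA-MS2 coat protein well enough to overcome 3-aminotriazole. TERT N-terminal regions can contact nucleic acids, but that gives little reason to expect such recruitment. If it occurred, your stem-loop-only control would grow too and expose it.

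Another possibility is that the tethered telomerase RNA activates transcription itself, as occasional RNA baits do. I would not expect that by default, although pairing it with the empty activation-domain vector would settle the matter should you get a positive.

The likeliest source of background is basal HIS3 expression. Only a little enzyme is needed for slow growth, and dense spots also carry over some histidine. This can easily be visible after four days, but 5 mM 3-aminotriazole usually suppresses it in this strain.

On the histidine-containing plate, you should therefore see good, similar growth with both RNAs through the dilution series. On the histidine-free plate, expect little growth, quite possibly a haze or weak growth in the densest spots, about equally for telomerase RNA and stem-loops alone. With 5 mM 3-aminotriazole, expect essentially no growth for either, beyond a faint residue of the inoculum. IRE/IRP should grow well on all three plates. That is a clean negative, and faint growth shared by both RNAs on the plain histidine-free plate should not be scored as binding.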